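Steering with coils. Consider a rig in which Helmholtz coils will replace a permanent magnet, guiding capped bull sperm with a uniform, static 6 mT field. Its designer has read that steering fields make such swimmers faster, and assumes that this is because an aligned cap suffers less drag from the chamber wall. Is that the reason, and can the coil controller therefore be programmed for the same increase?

Near a permanent magnet, 5–10 mT raises path speed roughly 1.6-fold without measurably altering beat frequency, leaving field-free estimates about 40% short. Reduced wall drag is only a hypothesis. The field might instead change the beat's shape by curbing the head's swing. Neither idea is secure enough to guarantee the same gain in coils.

Track about ten cells with the current off, on, then off, comparing both path speed and straight-line progress. Treat 1.6 as a placeholder, to be abandoned if speed does not rise, and program the controller with the values measured at 6 mT.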